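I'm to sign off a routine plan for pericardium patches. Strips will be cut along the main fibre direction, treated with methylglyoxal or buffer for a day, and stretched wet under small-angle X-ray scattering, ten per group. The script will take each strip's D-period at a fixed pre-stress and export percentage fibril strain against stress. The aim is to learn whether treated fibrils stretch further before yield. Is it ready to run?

Only a ratio leaves that script, and its reference is measured after treatment. Whatever happens to a reference passes into the ratio, where I can no longer identify it. I remember that dividing liver MRI signal by muscle signal can make iron estimates less precise, possibly because the muscle brings variation of its own.

My reference, D₀, could do worse than add scatter, since it could move one way in every treated strip. In rat-tail tendon, methylglyoxal can take 1–2 nm off it, and native fibrils there extend only about 2.4 nm to yield. I don't know that pericardium responds alike. If it does, we would see inflated strains and might claim that fibrils reach a longer period when they simply began shorter.

I'll approve the plan once the script also exports D₀ and absolute D. We'll compare D₀ between groups first, against the untreated strips' own extension to yield. If the shift is negligible, the strain analysis stands. Otherwise, our main comparisons will be absolute D at a consistently defined yield point and stiffness in MPa/nm, with percentage strain reported after them.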